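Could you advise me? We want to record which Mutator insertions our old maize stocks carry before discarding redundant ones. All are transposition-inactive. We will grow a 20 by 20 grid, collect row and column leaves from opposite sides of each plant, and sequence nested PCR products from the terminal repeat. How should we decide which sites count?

Somatic jumping is the customary fear, but inactive stocks largely dispose of it.

Look instead at the single amplification serving many different templates. Unequal copying can make a plentiful sequence seem negligible in every replicate. Plant transcripts show this: a gene's main form can be rare among clones simply because of the primer chosen.

Your inefficient junctions will be similarly understated, so strict filters could make a stock with a unique allele look disposable.

Recovery varies hugely, even between an insertion's ends, probably because their repeats and flanks differ. It is nevertheless repeatable for each insertion. Add the ends together, accept one-ended sites, and normalize by pool total. Call anything above a low background floor in one row and one column, without demanding typical counts or twofold agreement. Genotype sites shared by several rows and columns before discarding seed.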